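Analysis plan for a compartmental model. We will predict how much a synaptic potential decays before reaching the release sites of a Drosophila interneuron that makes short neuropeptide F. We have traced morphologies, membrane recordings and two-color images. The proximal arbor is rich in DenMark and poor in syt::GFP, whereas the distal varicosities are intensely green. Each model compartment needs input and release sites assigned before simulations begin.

In peptide-producing neurons, syt::GFP may chiefly report dense-core vesicles, leaving clear-vesicle synapses unseen. Distal brightness therefore cannot exclude proximal release, and omitting that release would exaggerate the predicted decay.

We will first image nsyb::GFP alongside peptide staining. Proximal nsyb::GFP puncta without peptide will make that compartment provisionally mixed, while DenMark alone will support input. Because evidence for this reporter difference comes from one cell class, we will confirm disputed sites by serial immunogold electron microscopy. Until then, we will simulate both with and without proximal output.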